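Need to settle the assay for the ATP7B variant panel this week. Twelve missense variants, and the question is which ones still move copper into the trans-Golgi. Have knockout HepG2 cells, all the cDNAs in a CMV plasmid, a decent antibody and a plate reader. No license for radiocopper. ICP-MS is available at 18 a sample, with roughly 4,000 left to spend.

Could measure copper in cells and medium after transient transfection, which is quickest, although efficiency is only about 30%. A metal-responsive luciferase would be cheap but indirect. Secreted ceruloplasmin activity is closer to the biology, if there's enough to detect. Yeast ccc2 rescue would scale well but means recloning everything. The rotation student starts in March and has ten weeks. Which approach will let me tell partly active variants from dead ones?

I'd use yeast ccc2 rescue. Growth on low iron depends on copper reaching Fet3 in the Golgi, so it tests the step you care about, and weak variants can usually be distinguished from dead ones. Recloning takes two or three weeks with one primer pair and Gibson assembly, so do it before March.

Use a low-copy vector, with wild type, empty vector and catalytically dead D1027A as controls. Start with MES-buffered medium at pH 6 containing 1 mM ferrozine and 1 µM copper, and titrate iron around 50 µM for the widest separation between controls. Then measure growth rates over 48 hours at 30°C, using three transformants per variant. Include two or three iron levels, because rescue saturates and mild variants can look normal, plus iron-rich medium where everything should grow. Blot them all to distinguish poor expression from poor transport.

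Ceruloplasmin is the best follow-up for intermediate variants, provided a serum-free pilot clearly separates wild type from empty vector. If you can get ATP7A-deficient fibroblasts, cotransfecting tyrosinase also reports Golgi delivery and avoids recloning.

I'd skip ICP-MS and luciferase. Your budget buys about 220 ICP-MS samples, each dominated by untransfected cells, and neither method shows that copper reached the Golgi. At CMV expression levels, some ATP7B may also reach the plasma membrane and export copper directly.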